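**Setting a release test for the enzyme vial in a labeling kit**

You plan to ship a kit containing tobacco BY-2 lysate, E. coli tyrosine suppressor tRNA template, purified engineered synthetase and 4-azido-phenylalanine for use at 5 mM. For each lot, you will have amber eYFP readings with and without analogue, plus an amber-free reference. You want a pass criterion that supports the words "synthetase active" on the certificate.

Both amber reactions contain the synthetase, so neither tests what that vial adds. This lysate gives analogue-dependent readthrough with the suppressor tRNA even when no synthetase is supplied. A vial of plain buffer could pass a criterion built on those readings.

Write the release test as follows:

1. Using the components that will ship together, run the complete reaction (C), one lacking only synthetase (H), one lacking analogue and the amber-free reference (R).
2. Subtract a template-free blank, and calculate (C − H)/R for independent repeats.
3. Require a gain that consistently exceeds the scatter between repeats.
4. If C and H match, hold the lot and titrate synthetase from zero, as a match does not prove the vial inactive. If both approach R, first try reducing analogue or tRNA, retaining H at every setting.

Support any claim that the product carries an azide with a separate click labeling test. List C/R on the certificate as total suppression, and print "synthetase active" only for lots that meet step 3.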